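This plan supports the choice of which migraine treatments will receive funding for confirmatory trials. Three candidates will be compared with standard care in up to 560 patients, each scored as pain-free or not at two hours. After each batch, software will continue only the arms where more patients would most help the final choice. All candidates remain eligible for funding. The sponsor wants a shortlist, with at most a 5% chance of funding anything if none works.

The shortlist's error rate will be calibrated with arm dropping included. Dropping by expected loss can raise false positives despite a fixed total and final rule, probably because lucky early estimates go uncorrected.

Arms will have Beta(1 + responses, 1 + failures) posteriors. The shortlist will be the set most probably comprising exactly those candidates that beat control by the agreed margin. The continuing arms will maximise the gain, meaning the expected rise in that highest probability after another batch.

Calibration will follow this order.

1. We will simulate a single-stage trial of 560, revising the size or margin until power is adequate and familywise error is comfortably below 5%.
2. We will add dropping with the total fixed, enlarging the first stage one batch at a time until null error meets 5%.
3. We will recheck power, saving every stage's gain and decision in both scenarios.
4. Only then will we replay those trials, stopping when gain is at most a threshold, and take the largest threshold meeting both targets.
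5. We will validate on 5,000 fresh trials per scenario before recruitment.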